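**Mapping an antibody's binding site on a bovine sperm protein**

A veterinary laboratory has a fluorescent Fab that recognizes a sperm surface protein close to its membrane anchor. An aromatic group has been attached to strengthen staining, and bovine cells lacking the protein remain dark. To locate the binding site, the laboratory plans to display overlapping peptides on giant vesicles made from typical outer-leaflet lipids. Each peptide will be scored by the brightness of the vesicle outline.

Before comparing peptides, give the vesicles a polymer coat. An aromatic conjugate can attach directly to an exposed bilayer, making irrelevant peptides look positive. Clean cell controls do not exclude this, since cells are probably shielded by their glycocalyx. Nor does tight packing protect the bilayer. Cholesterol and phosphatidylethanolamine increase sticking, probably because their small headgroups leave hydrophobic sites accessible, whereas sphingomyelin and phosphatidylserine lessen it.

1. Prepare peptide-free mixtures spanning 0 to 5 mol% DSPE-PEG2000. For x mol% PEG-lipid, use 0.4(100−x) mol% each of POPC and cholesterol, and 0.2(100−x) mol% sphingomyelin. Replace a little POPC with lipid dye.

2. Incubate each batch with the conjugate at its working concentration, for instance 250 nM for 15 minutes. Run labeled Fab without the aromatic group alongside it.

3. Image at least 20 vesicles per condition at the equator and divide membrane intensity by background intensity. A value of 1 means that no binding is detectable.

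4. Adopt the smallest amount of PEG-lipid at which the conjugate reads as low as the unmodified Fab. This is the decisive step. Expect about 2–3 mol% with abundant cholesterol and around 5 mol% in POPC, and titrate every composition separately.

5. Add each anchored peptide to the chosen lipids in organic solvent, initially at one per 250 lipids, and electroform.

6. Test both Fabs against candidate peptides, versions with critical residues changed to alanine, and blanks. Accept a site only if signal requires the intact peptide, and verify specificity on cells with and without antigen.

7. Include the epitope in coated POPC as a positive control. Unmodified Fab may bind there yet fail in cholesterol-rich membranes, probably through poorer access.

These amounts rest on limited evidence, so let the titration decide. Success neither proves that the glycocalyx protects cells nor ensures that vesicle affinities match cellular ones.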